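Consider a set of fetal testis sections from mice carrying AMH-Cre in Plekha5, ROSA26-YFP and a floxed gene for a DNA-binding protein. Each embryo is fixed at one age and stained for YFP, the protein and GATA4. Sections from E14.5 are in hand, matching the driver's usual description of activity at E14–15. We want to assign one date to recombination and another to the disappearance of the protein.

Sample E11.5, E12.5 and E13.5 as well, and bracket the two events separately. The reason follows from how the signals arise.

Let recombination occur at time R. YFP becomes visible at R + a, where a is its accumulation time. Assuming the target is excised at about the same time, protein disappears at R + d, where d reflects RNA and protein decay.

Excision is permanent, so a positive sample at age T establishes only R ≤ T. Published dates are therefore upper bounds. With this driver, R + a can be E12.5 or earlier in essentially all Sertoli cells, and R + d about E13.5. Bracketing onset thus requires an earlier, unlabeled stage. E11.5, sexed by PCR, is an unproven candidate.

For each embryo, calculate F = YFP-positive Sertoli cells / all Sertoli cells, and L = protein-negative YFP-positive cells / all YFP-positive cells. Report the interval over which each rises. If F starts near 1, report "by that stage."

Because d varies by target and labs' results are mixed, check both curves in your colony.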